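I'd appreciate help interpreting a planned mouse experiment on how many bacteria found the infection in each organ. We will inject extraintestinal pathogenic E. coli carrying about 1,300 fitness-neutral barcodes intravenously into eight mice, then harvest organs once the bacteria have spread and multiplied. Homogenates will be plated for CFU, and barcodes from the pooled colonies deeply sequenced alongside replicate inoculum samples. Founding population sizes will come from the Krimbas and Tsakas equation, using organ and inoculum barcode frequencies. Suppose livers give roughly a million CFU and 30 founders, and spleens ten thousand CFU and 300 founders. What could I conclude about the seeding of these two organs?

Let's imagine we report a tenfold tighter bottleneck in the liver and turn out to be wrong, despite excellent inoculum replicates. Where could that happen? The equation treats all change in barcode frequencies as sampling at the bottleneck, so it assumes founders then grow about equally. Neutral barcodes don't guarantee that, because a bacterium's fate also depends on where it lands.

How uneven must growth be? The estimate is roughly one over the sum of squared barcode frequencies. If we seed a liver with 1,000 cells and five expand to 8% of the population each, we get about 30 founders. Those five clones need only 80,000 CFU apiece. That is quite plausible, since this organism can escape clearance locally and form liver abscesses. The high burden with low apparent diversity points the same way, and inoculum controls cannot see it.

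So we can conclude that the liver population is more dominated by a few lineages, most likely through local expansion, but we cannot conclude that fewer bacteria seeded it. Both figures are effective sizes, and probably lower bounds. We should plot ranked barcode abundances, count barcodes above the error threshold with correction for shared tags, and recalculate without the dominant clones. A long tail would reveal the hidden founders, while an early harvest would measure seeding before expansion.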